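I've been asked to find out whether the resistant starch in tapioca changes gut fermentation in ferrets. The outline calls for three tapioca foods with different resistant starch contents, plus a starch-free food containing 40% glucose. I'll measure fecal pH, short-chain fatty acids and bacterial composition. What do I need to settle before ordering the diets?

Most people would start by comparing everything with glucose. But about 45% dextrose gives dogs diarrhea and sharply different feces, while corn foods spanning a fourfold resistant starch range give similar fatty acid totals and microbiota. Labs get differing results, and ferrets needn't respond like dogs, so I'll test tapioca's effect directly across its levels, using only tolerated diets. First I'll pilot the glucose food, watching stools, intake and weight. If those deteriorate, pregelatinized starch might serve instead, subject to another pilot. I'm ordering only a small batch for now.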